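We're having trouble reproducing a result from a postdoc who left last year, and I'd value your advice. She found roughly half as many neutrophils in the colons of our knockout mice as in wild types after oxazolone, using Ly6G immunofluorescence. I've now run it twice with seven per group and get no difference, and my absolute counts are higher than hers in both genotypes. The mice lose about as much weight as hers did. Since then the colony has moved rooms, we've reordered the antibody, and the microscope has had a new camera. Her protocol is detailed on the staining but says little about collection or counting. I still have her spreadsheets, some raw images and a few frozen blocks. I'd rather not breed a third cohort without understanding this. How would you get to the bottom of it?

My best bet is a difference in sampling or counting, since your counts rose in both genotypes while disease severity looks similar. I'd work backwards through her material.

1. Recount her raw images blind, using your method. If her effect disappears, compare field by field with her spreadsheet to uncover her rules, such as excluding epithelium, ulcers or submucosa. Distal colonocytes also express Ly6G, so including them could raise your counts and hide a difference. Try recounting both sets in lamina propria and submucosa only. Check whether one cage drove the result or fields were treated as independent replicates.

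2. If the effect survives, stain her blocks alongside yours, matching the antibody clone and concentration, and image them together. If her tissue now scores higher and loses the difference, suspect detection. Titrate the antibody and reset the threshold, since her settings won't transfer to a new camera.

3. If her blocks still show the effect, compare harvest day and distance from the anus. Oxazolone colitis is patchy and changes quickly, and epithelial Ly6G increases distally. Her last recorded weights may reveal the collection day, and a short call could settle the rest.

4. If all that matches, a microbiota change after the move becomes plausible, particularly if she bred or housed the genotypes separately. Check the cage records.

If the old blocks stain poorly or the epithelium lights up, try neutrophil elastase or MPO on both sets, with EpCAM to exclude epithelial cells. Breed again only after these checks, using cohoused littermates, a fixed harvest time and blinded counts across whole Swiss rolls.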